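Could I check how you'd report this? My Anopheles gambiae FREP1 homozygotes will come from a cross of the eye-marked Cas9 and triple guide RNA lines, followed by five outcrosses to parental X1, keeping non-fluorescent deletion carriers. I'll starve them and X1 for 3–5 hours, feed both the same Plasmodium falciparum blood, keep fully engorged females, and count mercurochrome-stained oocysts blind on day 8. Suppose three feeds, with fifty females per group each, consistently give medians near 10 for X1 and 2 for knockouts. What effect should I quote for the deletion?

The oocyst count begins with the mosquito that receives the parasites, so the first question is whether the groups differ in more than FREP1. Cas9, guide RNA cassettes, eye markers or their strain backgrounds could conceivably affect infection. However, keeping non-fluorescent carriers removes the marked transgenes, and five outcrosses leave roughly 3% or less of the unlinked non-X1 genome. DNA close to the deletion persists longer, but it would need to carry a variant strong enough to cut infection about fivefold. That is possible but unlikely, and an independent deletion or rescue would test it.

Next, gametocytes pass from the shared blood into the midgut. Knockouts might feed less readily or take smaller meals, which would lower counts without altering susceptibility. Selecting fully engorged females removes non-feeders and partial feeders. Some difference in volume could remain, but explaining the result would require meals of roughly one fifth the normal size, which is not credible for fully engorged females.

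The parasites then form ookinetes, cross the midgut wall and develop into oocysts. Losses along this route are the effect being measured. By day 8, oocysts are readily stained and have generally not ruptured, so few should escape counting. Females that die beforehand do drop out, but creating this gap would take heavy mortality concentrated among highly infected knockouts. Such modest parasite loads make that unlikely, although survival should be reported.

The effect to quote is an approximately 80% reduction in median day 8 oocysts per midgut, from 10 to 2, or fivefold, in fully engorged FREP1 deletion homozygotes relative to X1. The medians should include uninfected females, with an interval that accounts for feed and with infection prevalence given separately. The figure describes oocyst intensity under these feeding conditions and should not be presented as an 80% reduction in transmission.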